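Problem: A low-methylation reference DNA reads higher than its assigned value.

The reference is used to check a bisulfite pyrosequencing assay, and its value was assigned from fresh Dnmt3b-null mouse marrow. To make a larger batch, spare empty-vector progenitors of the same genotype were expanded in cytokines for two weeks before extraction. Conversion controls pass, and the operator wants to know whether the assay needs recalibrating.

Hold off recalibrating, because the extra methylation may be real. These cells retain DNMT3A, which probably stays abundant in culture and partly refills hypomethylated regions. A value from fresh marrow therefore does not transfer to expanded cells.

Run fresh knockout DNA beside the new batch. If only the batch reads high, assign it its own independently verified value. In rescue assays, likewise use time-matched empty-vector cells as the baseline and expect a narrower window. Dnmt3a-null cells should drift much less, but the evidence is limited, so check each batch at your loci.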